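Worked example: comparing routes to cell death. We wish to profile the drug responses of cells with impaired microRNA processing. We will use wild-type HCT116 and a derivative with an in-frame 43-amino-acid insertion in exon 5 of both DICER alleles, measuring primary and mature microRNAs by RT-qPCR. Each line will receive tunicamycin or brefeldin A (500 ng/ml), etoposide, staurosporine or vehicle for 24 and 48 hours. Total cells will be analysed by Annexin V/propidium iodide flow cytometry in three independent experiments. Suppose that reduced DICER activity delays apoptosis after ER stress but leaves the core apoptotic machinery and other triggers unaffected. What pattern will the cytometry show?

Tunicamycin blocks N-linked glycosylation and brefeldin A disrupts ER-to-Golgi transport, so both cause ER stress. Etoposide acts through DNA damage and staurosporine through broad kinase inhibition. A delay specific to ER stress should therefore affect only the first pair.

Could the insertion alter death independently of reduced DICER function? It lies within DICER's helicase domain and is the means by which processing is impaired, which RT-qPCR should show as lower mature microRNAs without a matching fall in primary transcripts. A separate effect would need to act selectively on ER stress, since a general change in readiness to die would also shift the etoposide and staurosporine responses. Nothing here suggests such an effect, and it would not be needed to produce the delay we have assumed.

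Dying cells first become Annexin V-positive and PI-negative, then positive for both. Analysing total cells captures both stages, including cells that have detached.

Vehicle-treated cultures should show similarly low death, and etoposide and staurosporine should each increase death to a similar extent in both lines. After tunicamycin or brefeldin A, the DICER mutant should retain more double-negative, viable cells and have fewer total Annexin V-positive cells than wild type. The gap may be modest at 24 hours if little death has begun. By 48 hours, wild type should have more double-positive cells, with mutant death rising but lagging behind.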